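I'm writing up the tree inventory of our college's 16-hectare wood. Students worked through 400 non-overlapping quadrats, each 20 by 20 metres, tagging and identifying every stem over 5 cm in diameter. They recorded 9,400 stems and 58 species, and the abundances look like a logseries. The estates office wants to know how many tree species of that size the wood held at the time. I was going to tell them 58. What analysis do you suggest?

Tell them 58. A specially calculated interval is needed when a total is projected from a small sampled fraction, because Fisher's variance then overlooks the uncertainty about unvisited ground. Your 400 quadrats of 400 square metres add up to 16 hectares, which is the entire wood. Every qualifying stem was examined, so there is nothing to project and no sampling interval to attach, whatever shape the abundances take. Recheck any doubtful identifications as you normally would, and report the count with the survey date and the diameter limit.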